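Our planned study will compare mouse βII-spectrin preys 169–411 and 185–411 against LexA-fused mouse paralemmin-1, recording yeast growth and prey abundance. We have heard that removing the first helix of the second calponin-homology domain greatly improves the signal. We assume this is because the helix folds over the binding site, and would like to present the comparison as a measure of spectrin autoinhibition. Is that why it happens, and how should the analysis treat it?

The effect is established, and we will expect 169–411 to be weak and 185–411 strong. The reason is not settled. The helix may help mask the site, but fusions containing it could instead be scarce or badly oriented, or the cut could uncover a surface that native spectrin never presents. Its influence also depends on the surrounding construct, since 169–308 keeps it and gives a partial signal.

The primary measure will be the highest 3-aminotriazole concentration permitting growth, out of 0, 1, 2, 5, 10, 20, 50, 100 and 200 mM. Any cut prey that grows with empty bait vector will be excluded. Blots will address abundance, though they cannot distinguish the other explanations.

We will seek confirmation with intact spectrin. A negative there will not exclude binding, because the site may be masked or extraction may break up the complex.

If 169–411 is scarce, we will fix its expression and repeat the comparison before claiming inhibition. If levels are similar, we will report that the helix suppresses the two-hybrid signal, offer masking as a hypothesis, and map with 185–411.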